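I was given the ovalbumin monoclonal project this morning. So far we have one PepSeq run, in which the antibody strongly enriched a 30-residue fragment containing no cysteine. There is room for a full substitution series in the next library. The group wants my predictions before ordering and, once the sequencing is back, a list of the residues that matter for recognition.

My main risk is treating every lower score as a lost contact. I will predict a loss for cysteine along the whole fragment, including the far ends. It is tempting to argue that a single thiol will make dimers that bind better, but reduced enrichment is the default in this assay. For other flanking changes, I will predict no common direction while allowing for large individual departures.

I need boundaries before I can call anything a flank. I will locate the site with overlapping peptides and shorten it from either end, restoring length at the opposite end with alanine, glycine, serine and threonine. Register and padding can change Z several-fold, so I must avoid overreading partial drops.

The order will include all 19 alternatives per position, wild type and many nonbinders for background, all assayed in triplicate. If space shrinks, I will keep each amino acid at several flanking sites.

For scoring, I will scale counts to reads per million, form bins by buffer-only abundance and subtract each peptide's own control mean. Each bin's 95% highest-density interval supplies the mean and standard deviation for Z = (value − bin mean) / bin standard deviation.

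Before examining the core, I will plot the flanks by introduced residue beside the wild-type range. The median cysteine-to-wild-type Z ratio will give me the penalty, and the other variants will show the reach of context alone. I cannot borrow that number, since few antibodies support the pattern and the disulfide explanation remains untested. I should also check our buffer, because the effect is not established under reducing conditions.

Given our strong parent, a position makes my list if 12 or more replacements have mean Z below 5. A cysteine drop by itself earns nothing. I will verify that listed positions fall within the trimmed boundaries and send any important affinity claim for surface plasmon resonance. My report will also note that peptides generally miss conformational epitopes.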